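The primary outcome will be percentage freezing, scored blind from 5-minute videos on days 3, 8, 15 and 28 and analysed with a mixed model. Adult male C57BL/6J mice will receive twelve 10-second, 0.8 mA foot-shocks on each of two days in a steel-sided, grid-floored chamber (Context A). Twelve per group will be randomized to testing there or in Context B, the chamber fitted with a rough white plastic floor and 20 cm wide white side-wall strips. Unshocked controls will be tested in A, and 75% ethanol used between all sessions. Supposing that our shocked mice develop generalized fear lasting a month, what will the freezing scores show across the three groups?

I start with what a freezing score registers, which is immobility apart from breathing. Fear produces it, but a mouse resting in a familiar box can look similar. That could lift scores on later visits, although five-minute sessions should keep it small, and the unshocked mice will show its size. They are tested only in A, but a plastic floor is unlikely to produce substantial immobility by itself.

My larger question is whether B is simply recognized as A. It retains the chamber and the ethanol odour, and both could evoke conditioned freezing. To explain everything, however, the changes would have to be nearly imperceptible or irrelevant to the mice. Replacing the grid that delivered the shocks with a solid, rough floor is a salient tactile change, and the white strips add a visual one. Shared cues probably will contribute, but responding to them despite noticeable differences is what contextual generalization means. If fear stayed specific, I would expect high freezing in A and much less in B, especially early on. Twenty-four shocks at 0.8 mA make substantial generalization plausible.

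I also wonder about extinction, because each test is an exposure without shock. Four brief, spaced sessions could lower freezing somewhat, but are unlikely to erase such strong conditioning.

So I expect both shocked groups to freeze far more than controls on days 3, 8, 15 and 28. As rough estimates, shocked mice in A might score 50 to 80 percent, those in B similarly or somewhat less, and controls below 10 to 15 percent. The mixed model should show a strong group effect, perhaps with a modest decline over time and little difference between the shocked groups. I would describe that as lasting generalization to a similar context. Claiming fear of wholly unfamiliar surroundings would require a different chamber and odour.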